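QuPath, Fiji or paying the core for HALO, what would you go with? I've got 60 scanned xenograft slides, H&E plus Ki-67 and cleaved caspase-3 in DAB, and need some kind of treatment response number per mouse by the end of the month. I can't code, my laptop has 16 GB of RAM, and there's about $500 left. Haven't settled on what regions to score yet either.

I'd use QuPath. It's free, needs no coding and handles whole slides on 16 GB.

- Outline all viable tumor, blinded to treatment, excluding necrosis, folds and host tissue. Record percent necrosis and viable tumor fraction across each whole H&E section.
- Set the immunostains to H-DAB, estimate stain vectors and run Positive Cell Detection. Start near 0.2 mean DAB optical density, using the nucleus for Ki-67 and whole cell for caspase-3.
- Check five varied slides against hand counts, lock the settings, then batch using Create Script in the Workflow tab.

Report percent Ki-67 positive per mouse as your main number, with caspase-3 secondary. If necrosis or stroma differs between groups, also report viable fraction times tumor weight, since Ki-67 describes only surviving cells and size can hide cell loss.

Fiji is clumsy with whole slides. HALO is worthwhile if the core will do the analysis within $500, so get a quote now and switch if you're still stuck after a week.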